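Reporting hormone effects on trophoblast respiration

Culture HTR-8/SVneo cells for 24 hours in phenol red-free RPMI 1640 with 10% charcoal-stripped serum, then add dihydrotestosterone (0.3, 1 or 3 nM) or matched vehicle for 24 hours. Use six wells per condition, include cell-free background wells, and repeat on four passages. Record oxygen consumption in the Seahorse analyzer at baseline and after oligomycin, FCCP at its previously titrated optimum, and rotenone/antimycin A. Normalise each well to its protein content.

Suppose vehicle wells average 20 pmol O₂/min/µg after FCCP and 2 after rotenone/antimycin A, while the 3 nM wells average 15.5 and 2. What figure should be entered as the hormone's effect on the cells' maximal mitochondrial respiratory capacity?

I'll follow the oxygen from the medium to the final number. It is consumed by the respiratory chain or by other cellular reactions, while some exchanges with the plastic and surrounding medium. The instrument's correction and the cell-free wells handle the background, and rotenone/antimycin A reveals the non-mitochondrial part. That is 2 in both groups and must be subtracted, leaving 18 for vehicle and 13.5 for hormone.

Does FCCP reveal the ceiling in both groups? Too little or too much lowers the rate, and prior oligomycin can depress the maximum somewhat. However, the dose is titrated and the sequence is identical. The hormone would have to shift the optimum enough to lose a quarter of the response, and I see no particular reason to expect that.

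Then I reach the denominator. If dihydrotestosterone killed cells, those that detached would be washed away with their protein, so the normalisation would absorb the loss. To explain this result, about a quarter of the measured protein would have to belong to attached cells that no longer respire. That is implausible after 24 hours at 3 nM, a concentration near the physiological androgen range, with matched vehicle. The unchanged non-mitochondrial rate is mildly reassuring too. Any serum protein left after washing should be small and similar between groups.

Some hormone will bind serum proteins or be metabolised, so 3 nM describes the added dose, but that does not change the measured effect of adding it.

I would enter a 25% decrease in maximal mitochondrial respiratory capacity at 3 nM, from 18 to 13.5 pmol O₂/min/µg protein, a fall of 4.5. This is capacity per unit of cell protein, and could reflect either fewer mitochondria or less activity in each.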